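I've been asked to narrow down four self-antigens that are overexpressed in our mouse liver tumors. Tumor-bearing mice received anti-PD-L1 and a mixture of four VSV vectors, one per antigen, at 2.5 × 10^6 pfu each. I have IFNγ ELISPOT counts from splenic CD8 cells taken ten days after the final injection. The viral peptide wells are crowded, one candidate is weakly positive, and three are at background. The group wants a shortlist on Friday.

CD8 responses to a VSV-encoded self-antigen can keep growing between days 10 and 30, while antiviral responses contract. At a quarter dose each, my three blanks could still include a real immunogen, so Friday's list can't exclude them. I'll book a deciding cohort for day 30 after the last dose, with blockade-only mice and irrelevant-antigen vector controls matched for total dose, blockade and harvest date. Whatever beats those vector controls stays, and remaining negatives get retested singly at full dose. Evidence for this delay is narrow, so I'll sample later if counts are borderline but climbing.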